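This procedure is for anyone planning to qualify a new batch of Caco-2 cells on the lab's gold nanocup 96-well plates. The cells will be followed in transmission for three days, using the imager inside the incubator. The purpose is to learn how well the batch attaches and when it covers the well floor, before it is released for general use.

The usual approach is to seed lightly onto bare gold, which costs both attachment and signal. Polyethyleneimine (PEI) improves both, and also outperforms poly-L-lysine and collagen IV when all are applied at 100 µg/mL.

1. Add 50 µL of 100 µg/mL PEI per well for two hours at 37°C. Ten times that concentration adds no signal. Coat cell-free blanks too, so that backgrounds match.
2. Rinse twice with sterile water, because leftover free PEI harms cells.
3. Dispense 20,000 cells in 100 µL. This gives a strong, stable signal, whereas 10,000 give a sparse one.
4. Take readings every 15 minutes and images hourly. Subtract the mean red intensity of each image's cell-free regions to remove background.
5. Expect a plateau near 72 hours, and inspect the images to confirm coverage.
6. On your first plate, also run bare gold and your usual coating in triplicate, since results are not uniform across labs. Compare corrected signal, coverage and viability through 48 hours, and standardize on PEI if the first two rise and the cells remain healthy.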